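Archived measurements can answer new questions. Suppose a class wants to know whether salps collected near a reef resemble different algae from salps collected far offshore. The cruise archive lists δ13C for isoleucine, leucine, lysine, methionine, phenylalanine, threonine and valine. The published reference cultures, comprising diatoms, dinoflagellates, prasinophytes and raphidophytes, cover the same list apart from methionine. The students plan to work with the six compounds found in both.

Their plan is sound. Keeping only shared compounds fails when it removes one on which the published separation depended, as losing isoleucine can merge diatoms and prasinophytes. Here isoleucine and the rest of the reference panel survive, and methionine never contributed to that separation.

The students should set methionine aside, subtract each sample's six-compound mean, and drop one redundant centred column. They can then fit and cross-validate a linear discriminant analysis on the cultures and assign the salps as usual, checking that each lies near its assigned group.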